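A polymer chemist would naturally assume that spare crosslinker does no harm, since heating can remove it. But when diaminopropane joins acetoacetate-bearing chains, a surplus leaves a material that softens at a lower temperature. Half-attached linkers probably close into rings, wasting the attachment sites.

I mention this because an excess that feels like insurance can carry you past the best result.

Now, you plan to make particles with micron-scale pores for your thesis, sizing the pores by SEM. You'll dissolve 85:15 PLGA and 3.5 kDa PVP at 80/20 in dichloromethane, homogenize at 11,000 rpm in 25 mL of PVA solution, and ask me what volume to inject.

That volume governs the speed of a forming step, and the fastest formation need not build the best structure. Your insurance would be enough water to absorb all the solvent immediately. Just as spare linker spoils the network, spare water costs pore size, probably by hardening droplets while their PVP domains are minute. You might then reject a perfectly good blend.

Unlike the chemist, you have no stoichiometry to guide you, and calculating from saturation, about 1–1.5%, lands too low. Pores are submicron at 1% oil to water, reach micron scale at 2–2.5%, and fade from 3%. Please start with 0.5 mL, and confirm your peak by imaging batches made with 0.375, 0.625 and 0.75 mL.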